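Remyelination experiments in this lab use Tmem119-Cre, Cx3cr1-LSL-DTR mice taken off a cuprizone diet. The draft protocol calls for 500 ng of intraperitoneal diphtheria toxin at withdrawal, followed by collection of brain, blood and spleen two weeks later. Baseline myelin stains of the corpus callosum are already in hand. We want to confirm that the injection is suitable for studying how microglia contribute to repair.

1. Add lung to the collection, along with any organ where expression data show both drivers in the same cells. Interstitial macrophages in adult lung keep Tmem119 and Cx3cr1 switched on, and blood and spleen cannot reveal their fate.
2. Pilot 0, 50, 150 and 500 ng per mouse, with injected littermates that lack the receptor. The lung cells respond to about tenfold less toxin than is known to reduce microglia, so expect the drafted dose to hit both.
3. Take all tissues at 1, 3 and 7 days as well as at two weeks. Lung macrophages can disappear overnight and be replaced before the myelin endpoint.
4. Obtain absolute counts of CD11b-positive, F4/80-positive, CD64-positive lung cells after excluding CD11c-high alveolar macrophages, whose numbers would obscure the drop.
5. Unless some dose proves selective, assess myelin in an additional low-dose group with verified lung depletion and preserved microglia. Altered repair there would argue against a purely microglial explanation.

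These doses and timings are not established after cuprizone, so run the pilot in mice fed that diet.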